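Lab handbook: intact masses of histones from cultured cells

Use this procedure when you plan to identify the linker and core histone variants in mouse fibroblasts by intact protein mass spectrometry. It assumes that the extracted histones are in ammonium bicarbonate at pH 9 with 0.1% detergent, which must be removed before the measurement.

1. Do not assume acetone precipitation is safe. With calf thymus histones in such buffer, it leaves H1 undetectable and adds +98 Da satellites. The evidence is scant, and cell-derived histones may behave differently.
2. Precipitate with about 25% trichloroacetic acid (TCA) on ice for 30 minutes, because this retains H1. Spin, rinse twice with cold acetone and air-dry.
3. Do not report ratios as cellular abundances, because TCA favors H1.
4. Stay with TCA unless a split sample, examined by gel and intact mass, shows that acetone keeps your H1 without satellites.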